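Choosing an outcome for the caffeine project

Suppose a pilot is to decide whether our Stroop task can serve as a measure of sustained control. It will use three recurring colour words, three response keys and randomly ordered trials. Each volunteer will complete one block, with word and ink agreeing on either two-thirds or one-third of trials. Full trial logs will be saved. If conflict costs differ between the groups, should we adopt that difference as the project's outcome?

1. Before exclusions, code whether each word required the same key at its last appearance, however distant. These faster trials are unevenly distributed.
2. Model response times with `congruency * block_type`, with and without that code, on identical trials. In first blocks of three-colour keypress Stroop, this adjustment removes the effect, while previous-trial congruency removes only about half. Labs disagree, so check our pilot.
3. If the adjusted interaction is near zero with a narrow interval, choose another control measure, because recent word history can account for this one.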